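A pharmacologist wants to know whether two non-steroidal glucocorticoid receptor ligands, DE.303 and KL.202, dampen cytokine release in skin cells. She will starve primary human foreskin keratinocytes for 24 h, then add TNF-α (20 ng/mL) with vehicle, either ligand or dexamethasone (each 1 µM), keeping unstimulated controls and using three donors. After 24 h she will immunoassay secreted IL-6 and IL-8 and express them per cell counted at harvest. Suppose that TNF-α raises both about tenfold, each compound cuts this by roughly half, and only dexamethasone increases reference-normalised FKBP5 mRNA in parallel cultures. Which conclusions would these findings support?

The tenfold rise shows that the keratinocytes respond to TNF-α, and dexamethasone confirms that this response can be suppressed by a glucocorticoid. Its induction of FKBP5, a direct receptor target, also shows that receptor-driven gene activation works in these cultures.

Toxicity could in principle lower cytokine levels by leaving fewer cells to secrete them. However, secretion is expressed per cell at harvest, so cell loss is already accounted for. Cells that secreted and then detached would, if anything, raise the per-cell figure. FKBP5 is likewise measured against a reference transcript, so having fewer cells would not erase its induction. To explain the results, both ligands at 1 µM would have to leave cells countable yet impaired enough to halve secretion and block FKBP5 induction, while they still produced about five times the resting cytokine output. Nothing here points to that, and it is a strained explanation for receptor ligands matching the effect of a known agonist.

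The findings support the conclusion that DE.303 and KL.202 each reduce TNF-α-induced IL-6 and IL-8 release from primary keratinocytes by roughly half, about as much as dexamethasone at the same concentration. One dose compares effects at that dose and does not rank potency. Unlike dexamethasone, they do so without detectably inducing FKBP5 under these conditions. This is consistent with selective glucocorticoid receptor modulation, in which inflammatory genes are repressed with little activation of at least this classical target gene.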